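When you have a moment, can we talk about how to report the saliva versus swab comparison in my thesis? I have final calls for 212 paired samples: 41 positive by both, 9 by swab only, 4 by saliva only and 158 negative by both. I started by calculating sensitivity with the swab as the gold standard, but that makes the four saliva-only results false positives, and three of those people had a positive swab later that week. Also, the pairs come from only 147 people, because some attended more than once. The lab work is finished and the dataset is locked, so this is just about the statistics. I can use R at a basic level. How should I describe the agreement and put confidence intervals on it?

Report this as an agreement study, with confidence intervals from a bootstrap that resamples people. That avoids treating the swab as perfect and accounts for repeat visits.

1. Show the two by two table, stating that the 212 pairs came from 147 people.

2. Give overall agreement (199/212, 93.9%) and Cohen's kappa (0.82). Add positive percent agreement (41/50, 82.0%) and negative percent agreement (158/162, 97.5%), naming swab as the comparator.

3. Compare positivity, which was 23.6% for swab and 21.2% for saliva, a difference of 2.4 percentage points. With only 13 discordant pairs, an interval spanning zero won't establish equivalence. The ordinary McNemar test assumes independent pairs, so I'd report the bootstrap interval instead.

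4. Calculate the 95% intervals from a data frame d with one row per pair and columns id, swab and saliva, with results coded 0 or 1:

```r
est <- function(x) {
  s <- x$swab; v <- x$saliva
  po <- mean(s == v)
  pe <- mean(s)*mean(v) + mean(1-s)*mean(1-v)
  c(overall = po, kappa = (po-pe)/(1-pe),
    ppa = mean(v[s == 1]), npa = mean(1-v[s == 0]),
    difference = mean(s-v))
}
people <- split(d, d$id)
set.seed(1)
b <- replicate(5000,
  est(do.call(rbind, sample(people, replace = TRUE))))
est(d)
apply(b, 1, quantile, c(0.025, 0.975))
```

5. As a sensitivity analysis, repeat the estimates using only each person's first visit, with Wilson intervals for the agreement proportions from prop.test(x, n, correct = FALSE).

Describe the later swabs separately: "Three of the four saliva-only results were followed by a positive swab that week, consistent with early infection." Don't reclassify them, because resolving only discordant results biases agreement upwards.

For the methods, you could write: "As neither specimen is a perfect reference, we assessed agreement, with 95% percentile confidence intervals from 5,000 bootstrap resamples of participants."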